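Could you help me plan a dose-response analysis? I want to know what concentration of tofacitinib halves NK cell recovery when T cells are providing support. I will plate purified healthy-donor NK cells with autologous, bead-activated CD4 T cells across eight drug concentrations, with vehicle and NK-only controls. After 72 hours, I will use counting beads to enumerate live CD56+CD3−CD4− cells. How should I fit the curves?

Fix the counts first, because the fit inherits their errors. Three days with activated CD4 T cells leaves around 5–40% of NK cells CD3-positive and many CD4-dim. Your gate would score these living cells as missing, including in the vehicle wells that define 100%. If the drug alters that staining, which is only a possibility, the midpoint could shift too.

1. Verify NK purity, since stray T cells will take up label as well.
2. Before plating, stain the NK cells with 5 µM CFSE for 10 minutes at room temperature and wash. This makes them readily distinguishable from the T cells.
3. At harvest, break up clumps and count live, CFSE-positive singlets in all wells, including CD3-positive and CD4-dim ones. Leave out events as CD4-bright as T cells, which may be doublets or contaminants.
4. Calculate NK cells per well as NK events divided by counting-bead events, multiplied by counting beads added.

Express those counts as a percentage of each donor's vehicle co-culture, fit a four-parameter logistic curve against log concentration, and report where it crosses 50%.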